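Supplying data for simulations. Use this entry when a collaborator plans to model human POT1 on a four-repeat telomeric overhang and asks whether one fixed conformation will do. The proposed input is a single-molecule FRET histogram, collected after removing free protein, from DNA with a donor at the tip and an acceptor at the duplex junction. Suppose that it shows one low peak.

Pooled FRET from this POT1 complex looks static even though over half the molecules fluctuate.

1. Inspect a few hundred traces at 100 ms per frame, because the spikes typically last under a second.
2. Verify that fluctuations ignore protein concentration and binding outlasts competitor DNA, to exclude unbinding.
3. Move the acceptor 4.5 base pairs into the duplex, which roughly doubles the largest upward swings, and remeasure the bound baseline.
4. Swap dyes before deriving distances, since dye effects could contribute to that gain.
5. Send the traces and request a model that allows motion.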